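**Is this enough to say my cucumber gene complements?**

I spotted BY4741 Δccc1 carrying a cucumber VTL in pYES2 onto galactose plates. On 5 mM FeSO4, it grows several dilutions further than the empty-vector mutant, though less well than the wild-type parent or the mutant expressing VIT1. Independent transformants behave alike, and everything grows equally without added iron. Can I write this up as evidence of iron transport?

**Best answer:** Yes, you can report partial complementation. Strain choice becomes a worry when a VTL gives no rescue in BY4741, because that background can hide activity that is visible in the W303 derivative DY150. Your construct clearly outgrows the empty vector, so you have no negative to explain and no need to repeat the work in another strain.

Score it in the ordinary way, against the empty-vector mutant on the same plate. Falling short of wild type does not cancel a rescue. Show the plates with and without added iron side by side, include all the controls, and give the strain, vector, sugar and iron concentration in the legend.

Keep the claim to what growth can tell you, which is that the result supports removal of iron from the yeast cytosol. The iron could be entering the vacuole or leaving across the plasma membrane, and these plates cannot distinguish the two. Metal specificity and the protein's location in cucumber would each need their own experiments.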